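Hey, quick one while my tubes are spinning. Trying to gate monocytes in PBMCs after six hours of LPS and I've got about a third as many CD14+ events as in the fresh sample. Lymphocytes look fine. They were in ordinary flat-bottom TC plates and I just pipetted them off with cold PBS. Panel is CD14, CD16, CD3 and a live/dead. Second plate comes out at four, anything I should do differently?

Your monocytes are most likely still on the plate, since LPS makes them stick tightly to TC plastic. At four:

1. Collect the medium, then add cold Ca/Mg-free PBS with 2 to 5 mM EDTA for 15 to 20 minutes on ice.
2. Pipette firmly, pool with the medium and check the wells under the microscope. If cells remain, use Accutase for 5 to 10 minutes at 37°C or scrape gently.
3. Gate generously on scatter and live CD3-negative cells, since LPS can dim CD14 and CD16. Check the dead gate too.

If you still have the first plate, look at it now. Plenty of attached cells confirms adhesion, while empty wells point to dim CD14 or death. Next time, stimulate in polypropylene tubes or ultra-low attachment plates.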